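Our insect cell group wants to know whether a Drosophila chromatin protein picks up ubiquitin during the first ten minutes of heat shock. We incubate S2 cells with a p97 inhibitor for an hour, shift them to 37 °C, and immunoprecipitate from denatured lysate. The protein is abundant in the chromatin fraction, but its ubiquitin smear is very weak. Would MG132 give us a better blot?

Blocking removal in advance is the standard way to strengthen a smear, but either drug can suppress an induced burst, probably by tying up free ubiquitin first. Chromatin accumulation can therefore accompany reduced modification. Repeat without inhibitor, harvesting at 5, 10 and 20 minutes with denaturing lysis and nuclease. Run pretreated cells alongside, and include unheated controls for both. Divide ubiquitin by recovered protein, then normalize to unheated vehicle. The evidence comes from human UV responses and is mixed across labs, so let this comparison decide for fly cells.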